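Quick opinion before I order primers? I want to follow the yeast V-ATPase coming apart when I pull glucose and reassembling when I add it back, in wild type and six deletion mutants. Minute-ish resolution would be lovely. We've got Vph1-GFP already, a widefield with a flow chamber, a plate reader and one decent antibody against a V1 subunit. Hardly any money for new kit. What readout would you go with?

I'd tag Vma5 (subunit C) at its C terminus with mScarlet-I and image it against Vph1-GFP in your flow chamber. It leaves the vacuolar membrane on glucose withdrawal and returns within minutes, so you get both directions in the same cells.

1. Test the double-tagged strain before building the mutants, since two tags in one complex can misbehave together. Compare it with untagged, single-tagged and vma deletion strains on YPD at pH 7.5 with 60 mM calcium chloride. A deletion may change which tags are tolerated, so also spot each finished mutant beside its untagged version, and check the single tags if they differ.
2. Stick log-phase cells down with concanavalin A in low-fluorescence synthetic medium.
3. Image every minute for 5 minutes in 2% glucose, 20 without and 20 after readdition. Include a constant-glucose run for bleaching, and time the medium exchange with a dye.
4. Use GFP to mask the membrane and measure the membrane to cytosol ratio of red signal, aiming for 50 cells in each of three cultures.

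If the double is unhealthy, use Vma5-GFP alone with FM4-64 marking the vacuole. Confirm interesting mutants at a few time points by immunoprecipitating with your V1 antibody and blotting for Vph1-GFP with anti-GFP. That also helps when fragmented vacuoles defeat segmentation.

I'd skip split fluorescent proteins, which trap the complex together. Split luciferase suits larger plate reader screens, but adds substrate costs and validation you don't need for seven strains.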